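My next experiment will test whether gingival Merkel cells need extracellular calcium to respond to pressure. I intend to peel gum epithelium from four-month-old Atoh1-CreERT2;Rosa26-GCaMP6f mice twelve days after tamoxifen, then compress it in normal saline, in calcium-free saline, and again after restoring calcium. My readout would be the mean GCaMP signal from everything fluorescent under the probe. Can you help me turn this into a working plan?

Change the mice first, to VGLUT3-Cre;Rosa26-GCaMP6f. In adult gingiva, the Atoh1 cross labels mainly cells other than Merkel cells, and these can give their own compression responses. Your mean signal could vanish in calcium-free saline without telling you anything specific about Merkel cells.

With the new line, use only labeled cells that lie in clusters. Almost all of these express the Merkel marker keratin 8, whereas only about one scattered cell in four does. A convincing response is no reason to include a scattered cell, because they are activated at similar thresholds.

Confirm the labeling by staining gum whole mounts for GFP and keratin 8. Tally clustered and scattered cells separately, and accept the clusters if about nine in ten of their labeled cells show both stains.

Then give each clustered cell body its own outline, about 9–12 µm wide, and follow it through all three solutions with the same compression. Discard cells that never return to baseline. Draw your conclusion from how those individual responses change when calcium is removed and restored.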